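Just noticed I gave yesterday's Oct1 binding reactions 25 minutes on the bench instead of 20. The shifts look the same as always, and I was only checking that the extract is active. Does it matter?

No, it doesn't matter. Oct1 binding has normally levelled off by 20 minutes, and 20 to 30 minutes at room temperature is a standard incubation. Your usual shifts show that the extract is active, so note the actual time and carry on.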